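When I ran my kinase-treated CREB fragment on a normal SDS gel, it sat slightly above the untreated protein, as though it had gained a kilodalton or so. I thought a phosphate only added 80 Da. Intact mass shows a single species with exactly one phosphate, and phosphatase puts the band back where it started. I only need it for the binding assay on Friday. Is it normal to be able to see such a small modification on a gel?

Yes, that's quite normal, and your protein sounds ready for Friday. A single phosphate often shifts a band by an apparent kilodalton or more. Migration depends on how much SDS a protein binds and the shape of the resulting complex, and the phosphate's negative charge is thought to reduce SDS binding locally, slowing the protein far more than 80 Da would suggest. The effect depends on the surrounding sequence and tends to be easiest to see in small or disordered proteins, such as CREB fragments.

You've already done the right checks. The intact mass shows one phosphate, and reversal by phosphatase confirms that it causes the shift.

For the assay, use the untreated fragment at the same concentration and in the same buffer as your control. If kinase and ATP are still present and could affect the binding partner or readout, remove them first, bearing in mind that desalting removes only the ATP. Keep the protein in frozen aliquots, and run a little of Friday's sample beside the untreated protein, since the shift gives you a free check that the phosphate is still there.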